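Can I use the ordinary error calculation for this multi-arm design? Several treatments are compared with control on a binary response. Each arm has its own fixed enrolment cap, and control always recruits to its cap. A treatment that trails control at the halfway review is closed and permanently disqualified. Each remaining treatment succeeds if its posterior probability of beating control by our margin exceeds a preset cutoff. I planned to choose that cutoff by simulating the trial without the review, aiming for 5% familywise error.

Yes, your plan is sound. Dropping arms is a concern when a rule such as expected loss can close an arm that looks good and still select it, or close a control that started badly. Misleading early estimates then probably carry through to the final decision, and the first stage needs enlarging to control error.

In your design, a closed treatment is disqualified, so its early estimate cannot become a claim. The survivors and control reach the same sizes and face the same comparisons as they would without the review. Every false positive with the review would therefore also have occurred without it. The ordinary calculation is an upper bound, and you need not delay the review to protect it.

Proceed as usual:

1. Simulate every arm to its cap under the null, using a plausible control response rate.
2. Give each arm a Beta(1 + responses, 1 + failures) posterior. Draw from these to estimate each treatment's probability of exceeding control by the margin.
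3. Record the largest of those probabilities in each simulated trial. Choose a cutoff that this maximum exceeds in no more than 5% of trials. Repeat for other plausible control rates and keep the strictest cutoff.
4. Simulate the benefit you hope to detect, this time including the halfway review. A useful treatment can trail by chance and be lost, so power may fall somewhat. If it is inadequate, raise the caps and repeat the calibration.
5. Confirm error and power with new random seeds. Using 5,000 trials estimates an error rate near 5% with a standard error of roughly 0.3 percentage points.

Write the caps, cutoff and disqualification rule into the protocol, and go ahead.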